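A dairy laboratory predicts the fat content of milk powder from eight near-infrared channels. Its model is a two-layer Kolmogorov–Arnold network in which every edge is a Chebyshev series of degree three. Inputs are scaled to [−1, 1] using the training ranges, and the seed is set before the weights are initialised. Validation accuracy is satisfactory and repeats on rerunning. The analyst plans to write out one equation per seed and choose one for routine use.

Whether one equation per seed is enough follows from how the predictions arise. Each edge computes

φ(x) = c₀ + c₁x + c₂(2x² − 1) + c₃(4x³ − 3x).

Collecting powers gives

φ(x) = (c₀ − c₂) + (c₁ − 3c₃)x + 2c₂x² + 4c₃x³.

Each node adds its incoming edges. Substituting the first layer into the second, together with any scaling between them, therefore gives the complete equation. Its coefficients follow from the trained weights by algebra, so the same weights give the same formula.

Repeats within a seed become necessary when the edges are B-splines. In that case, pykan must select an elementary replacement for each curve and fit its constants, which can apparently magnify floating-point differences into very different equations. Here the edges are already polynomials, and no such selection takes place.

The analyst can go ahead with one equation per seed. She should choose on validation data, check that the printed coefficients carry enough digits, and report the test score with the spread across seeds. In routine use, inputs outside the training ranges should be clipped and flagged.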